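Dear student,

Electroporation is supposed to put RNA inside tiny membrane vesicles by means of an electric pulse. When the vesicles are anchored on beads, though, RNA also coats the beads, and even unpulsed samples look loaded. The wider point is that a mere holder can take up enough material to conceal the difference you came to measure. That brings me to your plan.

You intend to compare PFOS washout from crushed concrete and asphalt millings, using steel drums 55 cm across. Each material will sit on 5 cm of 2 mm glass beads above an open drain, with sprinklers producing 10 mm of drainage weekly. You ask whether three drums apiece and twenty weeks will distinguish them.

You have a holder too, and everything you measure must trickle across its considerable surface. The vesicle worker assays the beads and reads high, whereas you will assay what escapes them and may read low. Both materials could appear harmless, and extra drums would only reproduce the error. Nor can you simply block your beads, as one does with carrier RNA, since the likely trap is the air-water interface between them.

I know the magnitude only for drained coarse sand, and only within severalfold: PFOS is delayed by about 65 mm of drainage per centimetre. If your beads behave similarly, that makes 325 mm, or over thirty weeks.

So settle the base before the calendar. Feed PFOS and bromide through the beads alone, unsaturated, at your planned rate. If PFOS lags by more than about 20 mm, a tenth of your total, try stainless mesh on a perforated plate and retest, or model the delay and run longer. Reserve an analysis per drum for extracting any bed you keep, including its pore water.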